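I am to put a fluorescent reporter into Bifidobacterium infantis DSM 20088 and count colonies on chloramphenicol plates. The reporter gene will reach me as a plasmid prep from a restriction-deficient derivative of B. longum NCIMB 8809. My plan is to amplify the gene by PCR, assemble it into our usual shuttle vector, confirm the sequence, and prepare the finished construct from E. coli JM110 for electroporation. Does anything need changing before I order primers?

The source of that prep makes me pause, because DNA grown in one bifidobacterium can be a poor choice for another. Plasmid from this very derivative transforms B. longum DSM 20219 worse than unmethylated E. coli plasmid does, although the two strains share a species. If I were going to pulse the gift DNA straight into my cells, I would first compare it with E. coli preps in my own recipient.

But the gift is only a PCR template. Amplification copies its sequence without its methyl groups, and the product will then be cloned, grown and purified afresh. Neither the donor's methylation nor any impurity in the original tube will reach the cuvette. What goes in will be unmethylated plasmid from JM110, a sensible starting material for DSM 20088, which takes up unmethylated base-editing plasmids well.

A comparison of donors would therefore settle nothing about this job. I will order the primers, build and sequence the construct in ordinary E. coli, prepare it from JM110, and electroporate with my usual no-DNA control.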